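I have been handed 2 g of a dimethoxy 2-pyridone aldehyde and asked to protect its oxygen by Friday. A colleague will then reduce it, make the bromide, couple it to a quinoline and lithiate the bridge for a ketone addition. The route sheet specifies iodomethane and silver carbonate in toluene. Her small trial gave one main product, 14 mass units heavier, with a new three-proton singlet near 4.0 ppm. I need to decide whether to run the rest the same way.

The later chemistry needs the group on oxygen, so is there any reason to distrust silver here? I know its oxygen preference can reverse when methoxy pyridones are treated with chloromethyl ethyl ether. That may be because chloromethyl ethers react with oxocarbenium character and give labile acetals, although the cause is unproven. With that reagent I would start from DIPEA in DMF.

My electrophile is iodomethane, an ordinary alkyl halide. It has no adjacent oxygen to stabilise a cation and makes no acetal. The silver rule applies, and the trial fits it. Moving to a base in DMF would probably just give me more N-methyl compound. I will follow the sheet.

1. I will suspend the pyridone in dry toluene at about 0.2 M with 1.2 equivalents of silver carbonate, and wrap the flask in foil.
2. In the hood, I will add 3 equivalents of iodomethane, which is toxic and volatile.
3. I will stir at room temperature overnight and check by TLC, allowing longer or warming gently under an efficient condenser if starting material remains.
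4. I will filter through Celite, rinse with ethyl acetate, collect the solids as silver waste and concentrate the filtrate with the vapours contained.
5. I will take a crude proton spectrum and purify on silica with hexanes and ethyl acetate. Any minor N-methyl pyridone should be more polar and elute later.
6. I will record the normal characterisation data. The new methyl carbon should appear around 53–55 ppm on oxygen, whereas on nitrogen it would be roughly 30–38 ppm.

There is no need for a solvent screen or a change of base. I will set up the remaining material this afternoon and pass on the purified ether with its spectra.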